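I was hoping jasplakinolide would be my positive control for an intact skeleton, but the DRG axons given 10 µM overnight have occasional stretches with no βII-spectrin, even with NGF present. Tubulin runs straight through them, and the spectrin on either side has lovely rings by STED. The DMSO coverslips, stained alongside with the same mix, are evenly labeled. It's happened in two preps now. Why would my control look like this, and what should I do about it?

The jasplakinolide itself is the likeliest cause. At 10 µM it can preserve rings along most of a DRG axon while leaving some stretches without spectrin. With clean DMSO controls, continuous tubulin and two preps agreeing, this looks like real local spectrin loss. The mechanism is unknown. Jasplakinolide stabilizes filaments, but it also drives actin into aggregates and depletes the monomer pool, which could plausibly disrupt lattice maintenance, or prevent assembly in axon that grew during treatment.

A less likely possibility is early toxicity, with calpain or caspases cleaving spectrin before microtubules fail. To distinguish them, stain for cleaved caspase-3 and try adding a calpain inhibitor or 50 µM Z-VAD-FMK. Rescue would implicate proteolysis, while persistent gaps would favor a direct actin effect. Also take a z-stack through a few gaps to confirm that they aren't simply out of focus.

For your positive control, use NGF plus DMSO, which already gives you an intact skeleton. If you need a stabilizer condition, try 0.1, 0.5 and 1 µM for one to six hours and for your full assay time, with and without NGF. Lower doses may still cause gaps, so keep a dose only if it preserves rings and leaves healthy axons evenly labeled. Don't judge it by phalloidin or SiR-actin, since both compete with jasplakinolide for binding.

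Choose axons in the tubulin channel, and score gaps per 100 µm and the fraction of axon length lacking spectrin separately from periodicity. Measuring rings only where there is signal would make these axons look perfectly normal, while averaging in empty stretches would confuse absence with disorder. The distinction matters if you withdraw NGF, which initially tends to disorder spectrin without reducing its coverage.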